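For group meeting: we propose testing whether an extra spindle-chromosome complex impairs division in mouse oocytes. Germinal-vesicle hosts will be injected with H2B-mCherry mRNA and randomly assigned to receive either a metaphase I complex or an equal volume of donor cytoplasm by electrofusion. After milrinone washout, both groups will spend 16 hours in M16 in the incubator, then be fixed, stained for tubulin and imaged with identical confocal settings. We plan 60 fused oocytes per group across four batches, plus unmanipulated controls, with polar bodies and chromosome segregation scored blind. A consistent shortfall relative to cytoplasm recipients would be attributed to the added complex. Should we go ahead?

Our comparison depends on the cytoplasm recipients experiencing everything except the complex. Electrofusion admits calcium and can damage oocytes, but both groups receive the pulses and the added volume, and unmanipulated controls will show the overall cost of handling. H2B-mCherry can disturb chromatin when overexpressed, but injection precedes randomization. It could also sensitize chromosomes to light, which would matter more with twice the chromatin, yet our oocytes divide in the incubator and are imaged only after fixation. Unequal photodamage is therefore not a credible explanation.

Milrinone is harder to dismiss. It holds the host in prophase by keeping CDK1 activity low, and after fusion it imposes that environment on the incoming metaphase spindle too. During a long hold, the spindle could disassemble and its chromosomes begin to decondense, so we would risk studying damage from an interrupted division. Cytoplasm recipients have no equivalent structure to damage. We are unsure how quickly this would happen, but nothing in the plan requires a long wait. Conversely, cyclin B carried on the spindle might hasten meiotic resumption, although a modest head start should hardly reduce polar body counts at 16 hours.

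That endpoint leaves several hours beyond normal extrusion. It cannot separate permanent arrest from a long delay, but either counts as impaired division. Extra kinetochores and spindle proteins are part of what we mean to add, so their effects fit our claim as long as it concerns the whole complex. Sixty fused oocytes per group, scored blind across four batches, should reveal a shortfall of around 25 percentage points, though a subtle one could escape us.

We should go ahead with the groups and readout as proposed, washing out milrinone as soon as fusion is confirmed, at the same interval in both arms. A consistent shortfall can then reasonably be attributed to the added complex.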